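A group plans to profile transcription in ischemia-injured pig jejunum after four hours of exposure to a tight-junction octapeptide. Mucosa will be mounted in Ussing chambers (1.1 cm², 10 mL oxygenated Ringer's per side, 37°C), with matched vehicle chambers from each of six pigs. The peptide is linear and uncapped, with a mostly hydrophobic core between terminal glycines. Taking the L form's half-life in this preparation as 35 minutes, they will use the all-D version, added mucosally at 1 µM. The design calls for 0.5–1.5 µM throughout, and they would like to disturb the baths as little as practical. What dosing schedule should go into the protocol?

A 1 µM dose places 10 nmol in the mucosal bath. For at least half to remain after four hours, the half-life from all losses combined must reach 240 minutes, about seven times that of the L form.

Some peptide will cross the injured mucosa, but passage through 1.1 cm² should remove little from 10 mL. Even a generous permeability of 0.00001 cm/s clears under 2% in four hours. Adsorption to chamber walls and bubble surfaces is harder to dismiss for a dilute, hydrophobic peptide, and changing chirality does nothing to prevent it.

The peptide remaining in solution meets brush-border peptidases and enzymes released by damaged cells. D residues should protect the core well. Glycine, however, is achiral, so both uncapped terminal residues are unchanged in the all-D version. A neighbouring D residue usually hinders their removal, but the protection need not be complete. The description also fits larazotide, which begins with two glycines, and in that sequence the first peptide bond would have no inverted residue on either side. Terminal trimming is therefore a real risk, and a surviving core cannot be counted as intact octapeptide.

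Sevenfold stabilisation is thus plausible but cannot be assumed. Dosing on the L form's schedule is no safer, since adding 0.5 µM every 35 minutes would take a stable peptide to 4 µM. The interval needs one measurement before the six pigs are committed: a pilot chamber with injured mucosa and normal gassing, sampled at 0, 30, 60, 120 and 240 minutes for intact peptide by LC-MS. This captures cleavage and adsorption together.

The protocol should specify 1 µM at time zero, with no further addition if the pilot stays above 0.5 µM for four hours. Otherwise, it should add 4 nmol in a small volume at intervals equal to the time taken to fall to 0.6 µM, with matching additions to the vehicle chambers.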